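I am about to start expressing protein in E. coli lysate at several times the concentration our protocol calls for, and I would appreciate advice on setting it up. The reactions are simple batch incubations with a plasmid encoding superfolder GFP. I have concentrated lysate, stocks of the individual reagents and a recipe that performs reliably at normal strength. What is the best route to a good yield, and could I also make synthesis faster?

The change that matters most is to increase the nucleoside triphosphates (NTPs) as you increase the lysate. With the normal recipe, very concentrated lysate can make several times less protein than dilute lysate, and extra magnesium tends to stop helping by about 40 mg/mL. Two to three times the usual NTPs can win back much of that loss.

1. Assay the lysate and express every condition as final mg/mL protein, leaving RNA out of the figure.
2. Remove NTPs from your premix. Make a separate stock, where 1× in the reaction means 1 mM ATP, 1 mM GTP, 0.67 mM CTP and 0.67 mM UTP.
3. Use 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and about 14 mM added magnesium. Compare 1×, 2× and 3× at your target concentration and at 10–20 mg/mL. Expect about 2× to suit 80 mg/mL, and possibly less at intermediate concentrations. High NTPs inhibit dilute lysate, so its optimum will mislead you.
4. Carry on toward 6× if yield has not leveled off. Redo the comparison whenever you switch energy source.
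5. Adjust magnesium at the winning dose. Count what the lysate brings in, and remember that each 1× contributes about 3.3 mM of nucleotide that binds magnesium.
6. Load unboiled samples on SDS-PAGE and measure the fluorescent band against purified GFP on that gel. This separates your product from the lysate's strong autofluorescence.
7. Verify on different days that extra NTPs help the concentrated reaction and that its optimum lies above the dilute one.

Expect to approach your normal yield, with little gain beyond it. For speed, dialyze across a 10 kDa membrane against about 30 volumes of stirred feed, and titrate afresh because dialysis reduces the NTP requirement.

The evidence for these amounts is limited to one preparation method and one reporter with a native promoter. Treat them as starting values, particularly with T7 polymerase, and do not assume they hold in purified systems.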